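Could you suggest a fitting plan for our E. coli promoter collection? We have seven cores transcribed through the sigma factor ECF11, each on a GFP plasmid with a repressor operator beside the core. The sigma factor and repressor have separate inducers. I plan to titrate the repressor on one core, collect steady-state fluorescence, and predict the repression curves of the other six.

Use the ordinary competitive-binding model:

G = β + αx^m/[1 + x^m + (R/K_R)^n].

Here G is output, β is background, α is amplitude and R is repressor level. Drive x is the activator level divided by the core's activation constant, K_A.

This model falls short when T7 RNA polymerase reads the promoter. Output then levels off above background at saturating repressor, with an operator-dependent floor that grows with drive, and predictions across cores need an added term, δx. Your promoters are read through ECF11, for which that term is negligible. Including it would give you another parameter with almost nothing to explain.

1. Calibrate sigma factor and repressor levels by swapping each gene for a reporter. The equation needs expression levels, which need not be proportional to inducer concentration.
2. Titrate ECF11 without repressor on your reference core. Fit α, β, K_A and the exponent m, leaving m free because a value from another activator need not apply.
3. Measure the other cores unrepressed at subsaturating ECF11 to obtain their K_A values. At saturation, output says little about that constant.
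4. Discard any operator that drives expression alone. Measure each assembled promoter without ECF11 as well, since joining a core to an operator can create host-driven activity. Add any such activity to that construct's β.
5. Hold ECF11 fixed and titrate repressor to fit K_R and the exponent n. Confirm that repressor expression keeps rising at the upper inducer settings, so that inducer saturation doesn't distort your reading of the curve. Repeat this fit for any different operator arrangement.
6. Combine each core's K_A with the shared repression parameters, and view the curves on a log scale so that low outputs remain visible.

Expect output to approach the control lacking ECF11 as repressor saturates. Go ahead and predict the other six with the standard model.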